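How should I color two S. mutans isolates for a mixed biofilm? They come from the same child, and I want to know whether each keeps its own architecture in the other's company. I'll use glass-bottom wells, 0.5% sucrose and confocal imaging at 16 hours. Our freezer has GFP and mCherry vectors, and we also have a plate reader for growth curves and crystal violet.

Best answer: Be careful about giving each isolate just one identifier. An identifier carried by living cells is also a treatment, and if each group gets a different one, you cannot separate what the group does from what its treatment does.

In sucrose-grown S. mutans, an mCherry construct can make one clinical isolate aggregate while another looks the same with either reporter. Suppose yours are naturally a lawn former and a clumper. An unlucky assignment could make both clump, erasing the difference you want to follow. How often this happens is unknown, as is the cause, so it's no reason to ban mCherry.

Build A-GFP, A-mCherry, B-GFP and B-mCherry, and let their single-strain images decide. Your plate reader can't certify them, because normal growth and biomass don't establish normal architecture.

Grow all four alongside the unlabeled parents on at least three independent occasions. Counterstain everything with the same spectrally separate dye, collect five or more stacks per well, and compare form, coverage, aggregate size and thickness. Reject strains that consistently stray from their parent beyond replicate scatter. If mCherry alters only B, for example, mix A-mCherry with B-GFP, 1:1, and compare each with that same labeled strain grown alone at the same total inoculum.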